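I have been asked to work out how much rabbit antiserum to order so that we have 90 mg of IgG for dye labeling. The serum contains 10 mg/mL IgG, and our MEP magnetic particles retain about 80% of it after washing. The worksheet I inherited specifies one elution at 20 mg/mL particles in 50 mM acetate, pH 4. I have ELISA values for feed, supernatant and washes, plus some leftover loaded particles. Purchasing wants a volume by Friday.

My order depends on something I haven't been given, the fraction f that comes back off. Each milliliter of serum puts 8 mg on the particles, so I need 90/(8f) mL.

That worksheet uses a column eluent on a dense suspension. It could leave f below 0.2, pushing the order beyond 55 mL, and I wouldn't expect a lower pH to fix it. With 0.5 M acetate at pH 4, f could be near 0.75, meaning 15 mL. Eluting twice might bring that to about 13 mL.

I can't order on those estimates, since this behavior isn't consistent across labs. I'll split the leftovers among 0.05, 0.1, 0.5 and 1 M acetate, all at pH 4 and 20 mg/mL, and mix for ten minutes. Then I'll calculate f from ELISA amounts as eluted/(feed − unbound − washes).

I also need a gel, because stronger acetate can bring off albumin, which would take up dye. I'll choose the weakest buffer with adequate yield and order from its measured f, allowing extra for cleanup and buffer exchange.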